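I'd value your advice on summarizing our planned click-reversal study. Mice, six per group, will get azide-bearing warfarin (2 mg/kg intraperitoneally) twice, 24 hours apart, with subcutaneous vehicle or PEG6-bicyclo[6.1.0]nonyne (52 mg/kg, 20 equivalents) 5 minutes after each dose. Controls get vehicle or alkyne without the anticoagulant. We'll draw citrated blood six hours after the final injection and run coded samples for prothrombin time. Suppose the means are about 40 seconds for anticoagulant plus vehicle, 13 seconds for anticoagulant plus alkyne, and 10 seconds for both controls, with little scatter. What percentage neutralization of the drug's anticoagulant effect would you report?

I'd report about 90% neutralization of the prothrombin time prolongation. The drug adds 30 seconds and only 3 remain with alkyne, so the calculation is (40 − 13)/(40 − 10).

Could the alkyne promote clotting by itself, unnoticed in controls that already clot quickly? The assay supplies excess tissue factor, and the delay comes from a shortage of functional vitamin K-dependent factors. To recover 27 seconds, the alkyne would essentially have to replace their activity, and a small PEGylated alkyne has no plausible way to do that. Drug capture is the sensible reading. Give the group means and a confidence interval alongside the 90%, and name prothrombin time as the endpoint.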